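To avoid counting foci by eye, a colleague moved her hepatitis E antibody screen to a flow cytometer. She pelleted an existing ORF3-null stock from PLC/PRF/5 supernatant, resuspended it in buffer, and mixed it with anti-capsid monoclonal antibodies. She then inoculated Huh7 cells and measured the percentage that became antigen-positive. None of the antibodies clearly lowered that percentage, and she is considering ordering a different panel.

She should keep the panel until it has been tested against exposed capsids. PLC/PRF/5 cells export plenty of quasi-enveloped virus even when ORF3 is missing, and the membrane survives pelleting. Because the barrier belongs to the particle, it should persist with a different instrument or readout line.

The remedy is to mix nine parts clarified supernatant with one part 10% (w/v) sodium deoxycholate and leave it for 2 hours at 37°C. She should collect the virus above a 50 kDa polyethersulfone filter by spinning for 10 minutes at about 3,300 × g. If similarly processed blank medium harms the cells, she needs buffer exchanges.

Next she should retitrate and compare treated with mock-treated virus at matched infectious doses, using known positive and negative sera. A dose-dependent fall in infected cells seen only after stripping would indicate shielding, and she can then rescreen. Direct evidence is limited to a PLC/PRF/5 readout, so she must verify that treated virus gives measurable infection in Huh7 cells.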